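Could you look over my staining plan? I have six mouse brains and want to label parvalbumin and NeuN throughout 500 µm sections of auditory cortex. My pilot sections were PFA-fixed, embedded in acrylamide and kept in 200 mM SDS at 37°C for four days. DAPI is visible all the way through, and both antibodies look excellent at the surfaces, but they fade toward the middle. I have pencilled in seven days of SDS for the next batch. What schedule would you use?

The usual response to a dim center is to remove more lipid, but that can make it worse. Under your conditions, labeling is best after one to two days and already reaches less deeply by three, probably because epitopes are damaged. Transparency, normal DAPI and bright surfaces do not rule this out. Let each antibody's depth profile set the time.

1. Fix in 4% PFA for 48 hours at 4°C, and embed in 4% acrylamide without added PFA. Prepare matched 500 µm sections from three animals.
2. Clear for one, two or three days at 37°C in 200 mM SDS, 20 mM sodium borate and 20 mM sodium sulfite, pH 8.5–9. This is your most important comparison, with two days as the baseline.
3. Wash for a day in PBS with 0.2% Triton X-100, then heat in that buffer at 50°C for an hour. Avoid citrate boiling and anything above 70°C.
4. On extra sections, vary PFA in the gel, heating and staining temperature, one at a time.
5. Apply 5 µg/mL antibody, preferably directly conjugated, with room temperature as the default. Stop at 18–24 hours so that penetration differences remain visible.
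6. Image the full thickness with identical settings. Segment each plane, and subtract mean intensity outside the mask from mean intensity inside it.
7. Find the depth where that signal falls to half its maximum. Favor conditions that are both deep and bright, since tissue with fewer epitopes consumes less antibody and can seem better penetrated.
8. Combine changes that help without substantially harming either target, or stain separately if they conflict. Then try a three-day stain and confirm labeling through the center.

These timings rest on few antibodies, and other labs report mixed results, so check your own profiles before committing the remaining tissue.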